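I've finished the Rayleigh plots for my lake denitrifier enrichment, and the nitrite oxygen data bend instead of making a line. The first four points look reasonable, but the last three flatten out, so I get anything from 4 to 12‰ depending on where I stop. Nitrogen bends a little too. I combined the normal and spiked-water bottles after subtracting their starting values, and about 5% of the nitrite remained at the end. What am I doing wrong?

Most likely, nitrite is exchanging oxygen with water, which a Rayleigh line ignores. Exchange pulls δ¹⁸O towards equilibrium, about 14‰ above the water at room temperature, and dominates as consumption slows. Subtracting starting values doesn't remove this, because the two waters pull towards different endpoints.

First, replot each water separately, using ln(1 + δ/1000) against ln(f), where f is the fraction remaining. If oxygen diverges between waters while nitrogen agrees, you have exchange. Fit each series with an isotope effect and an exchange rate, using its measured water δ¹⁸O, and pool only if they agree. If exchange is fast, the spike can magnify errors in modelling it and shift the fitted effect. If they disagree, favour the normal water, though it may be biased too, and report both.

Exchange won't bend nitrogen, so check the late samples too. With 5% left, a blank or concentration error matters much more. Rerun them at two sample amounts, and blank-correct if δ changes with size. If nitrate is present, it could be supplying fresh nitrite or, with the denitrifier method, contributing to the measurement. The azide method avoids the latter, but ongoing production needs a model term.

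If the fit is poorly constrained, report separate slopes for the first four points as apparent isotope effects, stating the cutoff.

Next time, use more cells to shorten the run, sample mostly between 100 and 20% remaining, and include sterile controls in both waters to measure the abiotic part of the exchange. Filter immediately and analyse promptly, or freeze at pH 11 to 12, since exchange continues in storage.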